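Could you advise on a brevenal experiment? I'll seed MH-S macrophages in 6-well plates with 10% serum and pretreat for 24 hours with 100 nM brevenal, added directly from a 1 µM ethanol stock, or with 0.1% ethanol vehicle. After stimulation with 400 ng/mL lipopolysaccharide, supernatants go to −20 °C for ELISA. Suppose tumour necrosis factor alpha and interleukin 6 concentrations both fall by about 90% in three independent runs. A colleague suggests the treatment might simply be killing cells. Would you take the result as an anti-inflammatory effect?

I start by asking what the usual 0.1% ethanol control assumes. It suits a compound supplied as a thousandfold stock, so that very little solvent reaches the cells. This stock is 1 µM and the final concentration is 100 nM, which is only a tenfold dilution. A 2 mL well would receive 200 µL of ethanol, making it 10% by volume, or about 1.7 M. That is a hundred times what the vehicle wells get.

Could the macrophages tolerate that? Ethanol can dampen responses to lipopolysaccharide at well under 1%, and a few percent for a day is toxic to most cultured mammalian cells. Some will evaporate, but too slowly from a lidded plate to prevent the damage, and serum won't protect against it. I would expect most of the cells to be dead or detached before stimulation. That is easily enough to lower both cytokines by 90%, and it would happen in every run.

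I also have to consider what the ELISA relies on. A concentration in the supernatant reflects secretion per cell only if the wells contain similar numbers of healthy cells, and these almost certainly won't. Normalising to the survivors wouldn't rescue the comparison, because they too would have been exposed to the ethanol.

So I would not take this as an anti-inflammatory effect. Your colleague is very probably right, with the solvent doing the killing, and the result says nothing either way about brevenal. I would make a 100 µM stock and dilute it 1:1,000, giving 100 nM brevenal in 0.1% ethanol to match the vehicle, then repeat with viability and cell counts taken when the supernatants are collected. A 10% ethanol well without brevenal should reproduce the original drop. If the cytokines still fall with matched solvent and healthy cells, I would accept an anti-inflammatory effect.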